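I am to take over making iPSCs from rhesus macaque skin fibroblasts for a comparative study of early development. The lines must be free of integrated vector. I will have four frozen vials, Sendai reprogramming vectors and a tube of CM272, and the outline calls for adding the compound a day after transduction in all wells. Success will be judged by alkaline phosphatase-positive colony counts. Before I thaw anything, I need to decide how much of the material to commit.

The pairing matters more than the number of vials. In human fibroblasts, CM272 lifts colony yield about threefold with inducible lentivirus and helps episomal plasmids, yet it wipes out colonies when added after Sendai transduction. If my cells behave that way, committing all four vials would simply lose all four.

That failure is known in human cells with CytoTune-iPS 2.0. I can't assume that macaque cells share it, or that they escape it, so my main derivation gets no drug.

If the group wants to rely on the original outline, I will first split a small batch between CM272 and vehicle, with the same Sendai vector and the intended dose and timing. Around day 30 I will count alkaline phosphatase-positive colonies. Colonies in vehicle wells and few or none in treated wells would rule the combination out.

Lentivirus integrates, so my alternative for keeping the drug is episomal transfection followed by CM272, which I would check against vehicle in the same way. For now, I will thaw one vial and give it Sendai alone.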